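A fly anatomist would naturally trust a neuron's shape after seeing it brightly labelled in brain after brain. Yet I read that one genetic labelling line apparently stunts branches, possibly because it is toxic, and every brain from that line shares the risk. Repeating an observation cannot expose a change introduced by the means of observing.

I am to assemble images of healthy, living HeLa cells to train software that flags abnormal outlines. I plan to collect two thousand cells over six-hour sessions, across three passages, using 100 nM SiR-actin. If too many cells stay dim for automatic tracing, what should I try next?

All my examples of health would carry a dye attached to their shape-making machinery, so any distortion would recur throughout the collection. The dye is my labelling line, and my two thousand cells are all those brains. The software could learn that blebs are healthy and then overlook damaged cells.

Verapamil, the obvious way to improve labelling, can make matters worse: with SiR-actin it can set HeLa cells blebbing within an hour. Even my starting dose can cause blebs and aggregates over a session, probably because the probe stabilises filaments. I will move to SiR-XActin, which binds about a hundred times more weakly and labels evenly without these artefacts. I will add 0.5–1 µM two hours before imaging, leave it in and omit verapamil. Before training anything, I will compare outlines with solvent-only cells in transmitted light over eight hours.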